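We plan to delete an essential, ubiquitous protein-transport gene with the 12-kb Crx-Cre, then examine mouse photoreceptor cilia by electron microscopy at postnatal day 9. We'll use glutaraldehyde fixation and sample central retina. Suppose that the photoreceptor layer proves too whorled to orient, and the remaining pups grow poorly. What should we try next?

You're letting one indicator define your target, and indicators often take in other populations at stages or sites beyond those first checked. In worms fed a fluorescent fat, brightness identifies gut granules, until newly dormant daf-2 larvae light up mostly lipid droplets instead.

Your driver also takes in pigment epithelium and brain, which need this gene. I would suspect their involvement before blaming photoreceptors for either defect, although that explanation is unproven.

Try the 219-kb BAC-Crx-Cre, ideally from the outset. For the cytosolic HSP90 pair, it avoids the 12-kb line's whorls and stunting while still blocking outer segments, though your gene may differ. Check with a tdTomato reporter that the epithelium is spared, confirm protein loss on sections, and repeat the day 9 microscopy.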